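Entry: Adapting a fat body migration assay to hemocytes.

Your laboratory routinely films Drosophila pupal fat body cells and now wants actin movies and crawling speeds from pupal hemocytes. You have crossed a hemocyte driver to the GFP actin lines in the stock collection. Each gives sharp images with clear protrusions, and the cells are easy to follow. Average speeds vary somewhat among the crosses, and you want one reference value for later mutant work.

A speed recorded with an actin reporter is the speed of a cell with an extra protein bound to its motility machinery. That protein can change movement without spoiling the picture. In pupal fat body cells under Lsp2-Gal4, Utrophin-GFP slows migration and visibly stabilizes actin, but GMA-GFP alters speed without those abnormalities, despite having been used there before. LifeAct-GFP causes no significant change and is the right choice for those cells. Picking the sharpest or most familiar line could therefore give you a biased reference.

That ranking comes from one cell type, stage and driver, and may partly reflect expression level. For hemocytes, treat LifeAct-GFP as a first candidate and test it.

1. Use your hemocyte driver to express nuclear mCherry with and without the candidate. Begin with about 20 pupae per genotype.
2. Film both groups at the same age, in the same region and at the same frame interval. Sparser frames miss turns and lower the apparent speed.
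3. Track the red nuclei automatically in Z projections and correct mistakes. The fat body settings are three-hour movies, 90-second frames and tracks of at least 90 minutes. Adapt these so that hemocytes can be followed reliably, and apply them equally to both groups.
4. Divide each path length by its duration, then average within each animal.
5. Compute fractional bias as (mean with reporter / mean without) − 1. Obtain a confidence interval with pupae as the replicates.
6. Compare that interval with the mutant effects you hope to detect. A bias of a tenth is serious if the effect is around 15%.
7. Examine confocal movies for thick bundles, internal rings or unusually static actin, judging dynamics against normal hemocyte behavior.

Accept a line only if both its dynamics and its speed bias are satisfactory. Repeat the check after any change of tissue, driver, insertion or fluorophore.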